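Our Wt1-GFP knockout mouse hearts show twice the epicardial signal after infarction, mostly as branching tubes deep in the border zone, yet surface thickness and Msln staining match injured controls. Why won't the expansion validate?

The extra signal is most likely coronary vessels. Wt1 is expressed in endothelial cells after infarction, particularly in the border zone, and deep branching tubes fit that well. Your thickness and Msln results are probably correct in showing that the epicardium hasn't expanded.

I'd consider these explanations in order:

1. The knockout has more Wt1-positive endothelium. Co-stain existing sections for GFP, CD31 and the endothelial nuclear marker ERG, and take confocal stacks. GFP cells with ERG-positive nuclei lining a lumen would settle it.
2. The GFP is in cells wrapped around vessels, possibly derived from epicardium. These would sit outside the CD31 layer and stain for PDGFRβ (mural cells) or PDGFRα (fibroblasts). GFP can persist after Wt1 switches off, so check WT1 protein or RNA too.
3. Some signal is autofluorescence from blood or dead muscle. An injured GFP-negative heart will reveal this, and perfusion plus anti-GFP with a far-red secondary will reduce it.

Then requantify blind, separating the Msln-positive surface from the deeper border zone. Measure both vessel density and the fraction of ERG-positive nuclei in GFP-positive cells. Higher density suggests more vessel growth or survival, while a higher fraction at unchanged density means more endothelial cells have switched on the reporter. Use several matched sections per heart, treat each mouse as one replicate, and check that infarct sizes are comparable, since larger injuries could produce either result. Controls also need the same reporter dosage, especially as the common GFP knock-in disrupts one Wt1 copy.

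If the sections are ambiguous, run flow cytometry on dissociated border zone for GFP, CD31, PDGFRα and CD45. I wouldn't use Wt1-CreER induced around the injury to claim an epicardial origin, because it labels endothelium too.

Should the tubes prove endothelial, you may have a worthwhile vascular phenotype. In the next cohort, give EdU to measure endothelial proliferation, and inject fluorescent lectin intravenously shortly before harvest to see whether the vessels are perfused.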